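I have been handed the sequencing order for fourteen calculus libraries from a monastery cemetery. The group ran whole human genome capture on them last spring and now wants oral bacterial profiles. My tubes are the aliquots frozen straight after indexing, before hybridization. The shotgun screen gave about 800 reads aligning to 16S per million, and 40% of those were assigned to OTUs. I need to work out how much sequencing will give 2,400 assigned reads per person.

The mention of capture makes me stop and check what is going on the sequencer. In calculus libraries enriched for the whole human genome, the share of apparent 16S reads assigned to OTUs can fall by about half, even while the 16S proportion looks normal and human content stays under 1%. If I were sequencing the enriched products, I would start by doubling the order.

My aliquots, though, went into the freezer before they met any baits. They are ordinary shotgun libraries, the same material that was screened, so the screening rates apply as they stand.

Each million reads should give 800 × 0.40 = 320 assigned reads. Dividing 2,400 by 320 gives 7.5 million reads per library. I will repeat that sum with each library's own figures, add my usual margin for uneven pooling, and check that complexity supports the depth. I will also keep the screening pipeline, so the rates remain comparable, and set the rarefaction depth once I have the assigned counts. The order can go in at normal shotgun depth.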